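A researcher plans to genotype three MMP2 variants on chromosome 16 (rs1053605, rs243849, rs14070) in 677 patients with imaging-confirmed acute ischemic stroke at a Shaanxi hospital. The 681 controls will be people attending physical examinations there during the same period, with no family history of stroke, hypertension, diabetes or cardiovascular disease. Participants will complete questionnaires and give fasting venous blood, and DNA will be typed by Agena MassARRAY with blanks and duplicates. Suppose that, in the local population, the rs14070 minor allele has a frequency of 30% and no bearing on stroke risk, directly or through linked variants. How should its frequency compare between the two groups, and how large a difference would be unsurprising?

The controls are selected health-check attendees, so they may well be younger than the patients and differ in sex, smoking or drinking. To confound the comparison, though, those traits would also have to be associated with genotype. This variant is autosomal and fixed at conception, and there is no reason to think it appreciably affects habits or survival. Both groups come from the same hospital's population, so ancestry should be similar. Excluding a family history of stroke will not deplete an allele unrelated to stroke, and nothing suggests that the other exclusions would either.

The minor allele frequency should therefore be about 30% in both groups, differing by sampling error. Patients contribute 1,354 alleles and controls 1,362, so the standard error of the difference is √[0.3 × 0.7 × (1/1,354 + 1/1,362)], or about 1.8 percentage points.

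A gap of one or two points would be typical, and about 95% of such studies would find one within 3.5 points in either direction, corresponding to allelic odds ratios of roughly 0.85 to 1.18.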